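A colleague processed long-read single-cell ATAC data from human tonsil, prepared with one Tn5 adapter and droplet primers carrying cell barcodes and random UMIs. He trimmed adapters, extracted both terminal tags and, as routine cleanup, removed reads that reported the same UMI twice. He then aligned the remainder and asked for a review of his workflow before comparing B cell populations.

The single adapter makes each strand's ends complementary, so an untagged end probably folds back and copies the strand's own barcode and UMI. Expect roughly 80% of dual-barcode reads to match, though he should measure his own fraction. These are normal products, and his cleanup could cost up to half his usable reads. He should restore them, reverse-complement one tag, and call matches with an edit-distance cutoff that within-cell shuffled pairs rarely pass. Matched copies can then correct each other's sequencing errors. Unmatched and single-barcode reads should also stay.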